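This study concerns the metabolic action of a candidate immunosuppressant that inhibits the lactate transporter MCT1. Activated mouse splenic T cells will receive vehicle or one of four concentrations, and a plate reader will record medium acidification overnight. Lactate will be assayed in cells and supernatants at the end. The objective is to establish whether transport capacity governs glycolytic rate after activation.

The primary analysis will relate sustained flux to measured permeability, since neither concentration nor retained lactate identifies the limiting step. Accumulated lactate largely restores export in pancreatic cancer lines, but reports conflict, with lasting decreases possible in breast cancer and osteosarcoma lines. Because lactate itself slows mouse T-cell glycolysis, we will test tolerance to added L-lactate at matched pH.

Flux will be the post-lag slope of cumulative acid output over 16 hours in 2 mM each of HEPES and MES, checked against endpoint lactate.

Permeability will come from rapid washout of 30 mM lactate, with drug throughout. We will multiply the initial rate of intracellular pH (pHi) rise by intrinsic buffering capacity and divide by [H⁺]in × 30 mM × 10^(pHi − loading pH).

Preserved flux at reduced permeability will indicate compensation. Proportional loss will support export limitation only at constant pHi, because slight acidification from drug or medium inhibits glycolysis directly. We will therefore track pHi in every group and assess any fall against a drug-free curve of flux versus pHi.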